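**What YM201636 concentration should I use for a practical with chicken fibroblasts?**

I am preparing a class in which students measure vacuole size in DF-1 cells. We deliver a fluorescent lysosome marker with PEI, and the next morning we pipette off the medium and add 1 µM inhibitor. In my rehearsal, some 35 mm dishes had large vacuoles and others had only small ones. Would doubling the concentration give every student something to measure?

Try washing the cells before you double anything. This inhibitor can precipitate readily when it meets transfection reagents, and pipetting off the medium once leaves a different amount of residue in each dish. The dissolved dose may therefore vary even though your stock is perfectly clear. Small vacuoles tell you only that some active compound reached the cells.

Write this into the handout: "Remove the old medium. Gently add 2 mL of warm complete medium, rock the dish, and remove it. Perform at least three washes without letting the cells dry. Add the inhibitor, diluted in unused medium, and note the time." Control dishes get identical washes.

The warning comes from experience at the bench, and it has not been established exactly which reagents cause trouble, so test your PEI in another rehearsal. Give one batch of drug medium to mock-transfected and untransfected dishes. Check for specks against a transfected solvent control, both after addition and before measuring. If specks appear or the mock dish lags, wash more. Once the responses match, choose a concentration and incubation time that suit DF-1 cells.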